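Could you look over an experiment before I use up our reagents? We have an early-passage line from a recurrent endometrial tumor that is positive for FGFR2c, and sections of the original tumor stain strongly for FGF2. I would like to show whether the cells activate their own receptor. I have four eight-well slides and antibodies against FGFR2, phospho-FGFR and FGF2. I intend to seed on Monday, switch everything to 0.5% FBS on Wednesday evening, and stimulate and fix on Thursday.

The change that matters most is on Wednesday: leave your main wells in 10% FBS. A night of starvation can deplete the cells' FGF2, so you could see an empty baseline beside a strong stimulated control and wrongly dismiss the loop. That concern comes from a single endometrial line, and FGF signaling can persist without serum in other cancers, so let your own two arms decide.

**Monday.** Seed in 10% FBS, aiming for 60–70% confluence after roughly 48 hours.

**Wednesday.** Wash, then give three slides fresh 10% FBS and one slide 0.5% for 16 hours. In spare full-serum wells, compare overnight neutralizing anti-FGF2 against matched IgG. Begin at 25 µg/mL, an organoid dose that will need titrating, and choose a host species your detection probes cannot bind.

**Thursday.** At each serum level, treat four wells for 30 minutes with vehicle, 10 ng/mL FGF2 plus vehicle, 300 nM infigratinib, or FGF2 plus inhibitor. Keep heparan sulfate at 5 µg/mL throughout. Also wash one full-serum well and give it only those last 30 minutes in low serum, to see whether signal outlasts the removal of serum factors. Fix everything in 4% paraformaldehyde for 30 minutes.

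**Readout.** Perform a proximity ligation assay with the FGFR2 and phospho-FGFR pair, include single-antibody controls, and divide puncta by nuclei. Reserve wells without added ligand in both arms for FGF2 staining, because you cannot interpret a low baseline without them.

**Decision.** FGF2 staining with strong basal signal that infigratinib suppresses supports your idea, even if added ligand barely raises it. Should starvation reduce both while recombinant FGF2 restores phosphorylation, continue in full serum. Should FGF2 be preserved, low serum is a valid and cleaner choice.

Before you publish, add an FGF2 knockdown. Neutralization tells you which ligand is responsible, while knockdown establishes that the cells make it.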